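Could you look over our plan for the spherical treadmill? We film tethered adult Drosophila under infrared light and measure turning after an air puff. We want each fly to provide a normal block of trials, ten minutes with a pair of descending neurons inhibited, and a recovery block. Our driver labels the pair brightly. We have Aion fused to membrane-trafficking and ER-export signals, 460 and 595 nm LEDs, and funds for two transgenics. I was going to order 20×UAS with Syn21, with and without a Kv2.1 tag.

Spend your two transgenics on expression strength. The signals on your opsin improve delivery to the membrane, so it needs less expression than untagged Aion. In larvae, pairing it with 20×UAS can disturb nociception before the light comes on, whereas 5×UAS suffices for inhibition. A similar disturbance would invalidate your first block of trials. The evidence covers only one larval circuit, so you must measure this in adults.

1. Order 5×UAS pUAST-attB and 20×UAS versions, both at attP2, and treat the weaker as your leading candidate. Leave Syn21 out as a precaution. The backbones differ in other ways too, so you are comparing whole vectors.

2. Drop the Kv2.1 tag for now. Mammalian targeting signals do not necessarily help in flies.

3. Keep retinal-fed flies dark, and mount them under the dimmest red light you can manage. With the LEDs off, compare walking and turning with parental and no-retinal controls. If a line is abnormal, look for light from monitors and the mounting station, then move to lower expression. Do not keep it merely because blue light inhibits it further.

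4. Begin with 460 nm at 0.08 mW/cm² for 30 seconds, and reset with 595 nm at 7 mW/cm². Channels that close slowly accumulate under dim light. These are larval settings, so adjust them for adult cuticle and illuminate controls equally.

5. Use one group of flies to measure duration and another to test immediate reversal. The open fraction is roughly exp(−t/15), with t in minutes, leaving about half open at the end of your block. Check that turning is still suppressed then.

Keep the line that turns normally at first, turns clearly less for all ten minutes, and recovers on reset. Expect some residual turning. Choose 20×UAS only if 5×UAS silences inadequately and the stronger line also passes the dark test.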